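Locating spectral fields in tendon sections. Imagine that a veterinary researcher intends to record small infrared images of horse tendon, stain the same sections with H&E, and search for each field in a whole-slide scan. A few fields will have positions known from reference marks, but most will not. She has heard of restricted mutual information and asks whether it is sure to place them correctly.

It is not certain to. Combined with clustering and coarse-to-fine search, it works on same-section images of colon, lung, and bladder, but it has not been proven better than plain mutual information (MI) by itself. Her marked fields will show whether it serves for tendon.

The reason to try it is that plain MI can peak in large background areas when a small field is sought across a slide, even if background is a separate class. Restricted mutual information (RMI) adds a soft cost for pairing tissue with background and lets tissue classes correspond freely.

She should first bring the scan to the infrared pixel size and label background 0 in both images. Glass color identifies it in the scan, and low integrated absorbance identifies it in the raw spectra. This must precede resonance Mie correction, after which background appears strongly absorbing. The remaining pixels are clustered with k-means++, initially into eight spectral and ten stain classes.

Each candidate placement receives the score

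RMI = MI + m·log(1−α) + b·log(1 + αm/b),

where MI includes background, b is the fraction of pixels that both images call background, and m is the fraction that only one does. The usual α is 0.25. All logarithms take the same base, and the last term is defined as zero when b = 0.

If exhaustive maximization is too slow, she can begin on a coarse grid and repeatedly halve its spacing near high scores. The peak widths from registering a field against itself supply the initial spacings. Roughly matched images need only rotations within ±30° and scales from 0.8 to 1.2.

The marked fields should be run first, at α = 0 and α = 0.25, with all else equal. Failure of RMI alone calls for inspecting the background masks. Failure of both calls for scoring the true position: a score above the returned one means the search should be finer, and otherwise the masks, clusters, or field size need revisiting. If RMI recovers the marked fields, she should keep it and register the rest.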